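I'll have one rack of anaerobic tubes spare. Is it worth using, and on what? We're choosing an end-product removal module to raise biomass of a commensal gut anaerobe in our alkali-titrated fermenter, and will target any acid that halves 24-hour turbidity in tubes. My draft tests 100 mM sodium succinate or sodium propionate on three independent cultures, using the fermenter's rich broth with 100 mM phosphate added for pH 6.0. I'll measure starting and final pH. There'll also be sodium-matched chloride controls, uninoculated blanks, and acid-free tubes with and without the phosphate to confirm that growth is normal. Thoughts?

The chloride tubes account for sodium, provided each is matched to its own acid, since succinate brings considerably more at pH 6.0. Blanks cover broth colour and cell-free precipitation, and three independent cultures should resolve a clear halving. Using salts is also appropriate, because an alkali-titrated fermenter accumulates its acids largely in that form.

What else separates these tubes from the fermenter? They contain an extra 100 mM phosphate with its counterions, adding roughly 200 milliosmoles per litre before any acid goes in. Cells coping with organic acids must manage internal anions, cations and pH, so that background could change their sensitivity. It might push a tolerable dose past the limit or, if supplied as the potassium salt, offer some protection.

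Do the acid-free tubes with and without phosphate settle this? They show whether phosphate is harmless alone. Cells can grow normally under either of two stresses and poorly under both. The chloride controls would reveal a general salt overload, but not an interaction specific to succinate or propionate. Every tube containing a test acid also contains phosphate, so the draft cannot show whether a halving depends on it. That is only a risk, but your decision rests on a fixed threshold and commits you to a module.

Could you simply omit the buffer? Fermentation would then lower the pH, increasing the membrane-permeant fraction of propionate in particular and exaggerating its toxicity. Final pH readings would reveal that drift without undoing it. The useful comparison therefore has to hold pH the way the fermenter does.

I would use the spare rack for both acids and their chloride controls in broth without added phosphate, inoculated from the same three cultures. Keep these near pH 6.0 with small anaerobic additions of the fermenter's alkali, guided by sampled pH. If the same acids halve turbidity in both media, choose the module as planned. If the results disagree and pH has held, follow the phosphate-free tubes, since they are closer to the process you want to improve.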